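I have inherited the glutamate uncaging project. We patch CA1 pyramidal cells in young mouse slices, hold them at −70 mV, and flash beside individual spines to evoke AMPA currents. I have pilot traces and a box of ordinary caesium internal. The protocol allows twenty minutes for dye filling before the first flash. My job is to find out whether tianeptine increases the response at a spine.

Each current reflects how many receptors open and how freely they conduct. Intracellular polyamines hold back the calcium-permeable ones, even at −70 mV, and while my dye diffuses in, those polyamines diffuse out. My first response could already be enlarged. Since tianeptine, like δ agonists, seems to work by easing that block without requiring disinhibition, I could get a convincing false negative.

I will make new internal with 100 µM spermine and block GABA-A and NMDA receptors. During filling, I will evoke EPSCs electrically from break-in, then divide the 10–15 minute mean by the mean of the first half-minute. I want roughly one. Then I will take a baseline at unpotentiated spines, add 50 µM tianeptine, and remeasure after 10–20 minutes.

The mechanism is inferred and other groups' findings are inconsistent, so I need interleaved spermine-free cells to see whether this applies here. Any µ agonist will also get field recordings with and without GABA-A blockade, because some apparently only disinhibit, even in undialysed tissue.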